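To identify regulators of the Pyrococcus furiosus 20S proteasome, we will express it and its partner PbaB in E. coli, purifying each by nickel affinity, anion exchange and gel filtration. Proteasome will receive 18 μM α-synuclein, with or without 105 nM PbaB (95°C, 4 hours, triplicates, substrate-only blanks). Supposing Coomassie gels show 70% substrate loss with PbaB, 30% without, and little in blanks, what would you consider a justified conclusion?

I'm looking for anything besides proteasome stimulation that could remove an extra 40% of the substrate, about 7 μM. The PbaB preparation comes first, since it could carry an E. coli protease that substrate-only blanks would miss. But that contaminant would have to survive three columns and then work at 95°C, where E. coli proteases rapidly unfold. With prompt heating, a trace contaminant has very little time to act. PbaB itself belongs to a family of non-proteolytic assembly chaperones, so I find this explanation unlikely.

Next I consider the heat, tube walls and added protein as routes for losing the band. Alpha-synuclein is disordered and stays soluble on boiling, and the blanks show that hydrolysis, adsorption and aggregation are small under these conditions. Could PbaB sequester it? Each PbaB would have to hold roughly 70 substrate molecules and keep them through SDS treatment, which is implausible. Evaporation would concentrate the substrate and should affect all tubes alike.

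Then there are the things that accompany PbaB. Imidazole and nickel should be largely gone after ion exchange and gel filtration, and a small addition of storage buffer is unlikely to double digestion. A nonspecific carrier effect that keeps proteasome off the plastic also seems negligible, since 105 nM PbaB adds little protein beside 18 μM substrate.

I'd conclude that PbaB enhances degradation of α-synuclein by the 20S proteasome in vitro, without needing an ATPase partner, making it a good candidate activator. Substrate loss rises about 2.3-fold at four hours, though that endpoint isn't a rate. A PbaB-plus-substrate lane without proteasome would complete the figure, and I'd expect it to resemble the blank. These gels wouldn't establish whether PbaB opens the gate, delivers substrate or stabilises the enzyme, or whether it acts on native substrates in Pyrococcus.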